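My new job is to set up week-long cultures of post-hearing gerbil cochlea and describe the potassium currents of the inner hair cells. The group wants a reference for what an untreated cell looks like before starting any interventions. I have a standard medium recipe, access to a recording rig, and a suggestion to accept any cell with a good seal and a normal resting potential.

Survival is probably the easy part, as apical cells from animals aged 18–24 days give recordings for at least eight days. Keeping them mature is harder. The calcium in standard medium shuts most resting transducer channels, and without that depolarising input the cells regress. I should expect no fast BK after about five days, a prominent slow delayed rectifier, and roughly 100 pA of immature I_K1 by the eighth day. Resting potential could hide this, since I_K1 can hold the cell near its usual voltage.

I will therefore split the explants between standard medium and medium containing roughly 2.2 mM HEDTA, checking that free calcium is near the endolymph-like 40 µM. The latter should retain more BK.

To judge maturity, I will step from −84 mV to about −25 mV and read BK at 0.7–1 ms. Then I will hyperpolarise from −64 mV to reveal I_K1, without fitting leak at very negative voltages.

My expectations rest on limited evidence, so I will sample both groups through the week against acutely dissected cells.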